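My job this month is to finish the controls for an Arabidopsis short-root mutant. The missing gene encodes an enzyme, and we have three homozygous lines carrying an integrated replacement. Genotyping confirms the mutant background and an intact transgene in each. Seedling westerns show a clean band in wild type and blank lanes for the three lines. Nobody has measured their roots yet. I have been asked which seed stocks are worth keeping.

All three stocks stay. It is tempting to read a blank lane as a forecast of short roots, but the amount an antibody needs and the amount a root needs are separate thresholds. A little enzyme may be plenty, and protein made in the root tip can be diluted in an extract of whole seedlings.

I will list the lines in advance and sow them on vertical plates with wild type and the mutant, in three independent batches. I will mark the root tips on day three and measure new growth on day seven. For each batch, rescue is (line − mutant)/(wild type − mutant). A line passes if it repeatedly outgrows the mutant and scores near one, and every line goes into my report.

A dilution series of wild-type extract will tell me how much protein the blank lanes could conceal. I have no direct evidence yet that a trace of this enzyme suffices, which is why I need the plates. Even full root rescue would leave other traits untested.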